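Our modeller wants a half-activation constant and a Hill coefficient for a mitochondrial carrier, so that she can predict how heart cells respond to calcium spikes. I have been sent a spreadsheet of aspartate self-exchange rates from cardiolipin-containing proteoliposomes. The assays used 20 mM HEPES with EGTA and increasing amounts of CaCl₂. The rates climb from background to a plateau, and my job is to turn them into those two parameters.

Ordinarily I would fit a Hill equation against free calcium, but that assumes calcium acts only on the protein. In this nearly salt-free buffer, it is also the only divalent counter-ion for cardiolipin. The curve could describe vesicles recovering from chelation, and the model would inherit a switch that heart cells do not have.

I need the titration repeated with about 1.5 mM free Mg²⁺ at every point, using vesicles formed and washed with magnesium. Total MgCl₂ must fall as calcium fills the EGTA, from roughly 3 mM to 1.5 mM with 5 mM chelator. I will calculate the intermediate points with a program that handles both metals, then check each pH.

Alongside it, I will request the same series for the sensor-free transport domain and a folded calcium-site mutant. I will fit parameters only if the wild type responds while those two stay flat. If all three are active and flat, the model gets no calcium term. Membrane damage remains an inference unless we measure leakage, but these numbers cannot go out yet.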